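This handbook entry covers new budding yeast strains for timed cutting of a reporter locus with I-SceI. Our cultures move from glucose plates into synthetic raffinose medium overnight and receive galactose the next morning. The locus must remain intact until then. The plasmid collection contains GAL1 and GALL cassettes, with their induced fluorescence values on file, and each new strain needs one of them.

1. Default to full-length GAL1. GALL is roughly 50 times weaker induced but leakier in raffinose, probably because its broken Gal4 site pair prevents complete Gal80 repression.
2. Compare single-copy reporters without degrons, because extra copies distort the comparison and degradation hides leak.
3. Measure at steady state in our raffinose medium, since glucose masks the difference.
4. Subtract medium-matched, reporter-free background and divide by corrected, fully induced GAL1, so that candidates share one scale.
5. Take the tightest adequate promoter and assay the locus before induction, because fluorescence can miss rare cutting.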